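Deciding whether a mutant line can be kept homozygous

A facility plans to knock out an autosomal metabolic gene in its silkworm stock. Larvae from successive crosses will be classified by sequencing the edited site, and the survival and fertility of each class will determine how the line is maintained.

First verify two intact copies in founders, mates and controls. An existing deletion would make edit-over-deletion larvae look homozygous, distorting the classes. One nominally wild-type cricket colony has such a null allele of period: homozygotes resemble failed PCRs, and carriers should sequence normally. Silkworm stocks merit checking too.

Unless verified parentage or two target alleles in an uninjected animal settles it, run replicate qPCR against a single-copy autosomal reference, normalized to a known two-copy animal. Its accuracy here is unestablished, so validate it locally. Breed from animals with ratios near 1.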